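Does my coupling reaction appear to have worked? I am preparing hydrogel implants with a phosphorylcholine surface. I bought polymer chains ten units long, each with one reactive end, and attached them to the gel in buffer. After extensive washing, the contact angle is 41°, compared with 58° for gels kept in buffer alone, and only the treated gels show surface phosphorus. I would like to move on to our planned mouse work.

Yes, the phosphorus and improved wetting both support successful coupling. Better wetting can mislead when chains grow from a gel without restraint, because the resulting micrometre layer can be rough enough to worsen fibrosis. Your chains were already fixed at ten units and cannot lengthen during attachment, so that overgrowth cannot occur. Continue with your routine sterility and endotoxin checks, then randomize animals to treated and untreated gels. Score capsule frequency, thickness and collagen blind to learn whether the coating protects the implant.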